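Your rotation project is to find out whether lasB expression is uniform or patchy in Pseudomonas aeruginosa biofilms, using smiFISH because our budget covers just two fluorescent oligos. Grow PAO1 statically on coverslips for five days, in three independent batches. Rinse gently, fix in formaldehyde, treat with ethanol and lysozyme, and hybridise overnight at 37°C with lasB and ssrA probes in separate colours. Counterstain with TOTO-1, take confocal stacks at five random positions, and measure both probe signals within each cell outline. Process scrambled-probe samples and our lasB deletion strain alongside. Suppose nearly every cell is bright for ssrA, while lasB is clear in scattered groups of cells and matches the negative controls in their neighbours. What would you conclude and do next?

My first worry with patchy staining in a biofilm is access, because matrix or uneven lysozyme digestion could keep probes out of whole groups of cells. But the lasB-dark cells are bright for ssrA, so similar probes entered them and found RNA. Since ssrA is abundant and stable, it could conceal modest differences in permeability, and it doesn't prove that those cells are actively transcribing. Still, I doubt a modest difference would take lasB from clear to background while leaving ssrA bright on both sides.

Could the positive groups be false? Autofluorescence, probe sticking to matrix, or bleed-through from ssrA or TOTO-1 should also appear in the deletion strain. That strain might build a somewhat different biofilm, but the scrambled probes cover stickiness in PAO1 itself. Signal loss with depth is a poor explanation when the dark cells are immediate neighbours with a strong second channel. Transcript decay during a gentle rinse could lower the signal, though I wouldn't expect it to carve out local groups from a uniform population.

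What remains is mostly a risk of claiming too much. Background signal means that lasB is below my detection limit, and a fixed sample can't tell me whether those cells expressed it yesterday. The groups might reflect local quorum signalling, differences in metabolic activity, or even lasR mutants spreading among their neighbours over five days. Each of those would be a cause of real patchiness, so I don't need to separate them to answer my question.

I would conclude, with reasonable confidence, that lasB mRNA is patchy in the attached cells of five-day static PAO1 biofilms. Next I would use the existing stacks to report the positive fraction and group sizes for each of the three batches, with the threshold set by the negative controls, and write it up without buying another probe.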